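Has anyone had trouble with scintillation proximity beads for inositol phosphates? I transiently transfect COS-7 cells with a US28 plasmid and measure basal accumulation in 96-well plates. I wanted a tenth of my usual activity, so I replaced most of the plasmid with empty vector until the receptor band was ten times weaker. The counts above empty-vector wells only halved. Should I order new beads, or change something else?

Your beads may well be fine, because that is about what US28 should do. Even without ligand, a small amount drives much of the response, probably by nearly saturating a downstream step. Most of the protein you removed was adding little.

Run a much wider plasmid series with total DNA held constant. Measure relative protein, R, against a lysate dilution series, and normalize counts to total incorporated label. Calculate S = (sample − empty vector)/(usual dose − empty vector). Then fit S = R(1 + K)/(R + K), where K is the expression that gives half the plateau.

With a first guess of K = 0.1, a tenth of the activity requires about a hundredth of the protein, and possibly less. Your band may vanish while signaling continues, so choose the final dose from the counts.

That guess is not well established for transient transfection, where expression varies between cells, so check the fraction transfected too. A lithium chloride time course will show whether substrate depletion compresses your top readings.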